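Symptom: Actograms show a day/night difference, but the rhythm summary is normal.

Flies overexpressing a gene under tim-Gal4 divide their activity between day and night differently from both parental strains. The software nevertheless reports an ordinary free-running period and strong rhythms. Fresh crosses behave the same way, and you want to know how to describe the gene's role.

Explanation: This pattern can arise from expressing even an unrelated protein with tim-Gal4. Parental strains lack the expression burden and therefore cannot test for it. The mechanism is unknown, and the evidence is limited to males and this driver, so measure it in your own setup.

Action:

1. Cross the driver to two unrelated lines, such as UAS-luciferase and UAS-lacZ, matched to yours for background, copy number and, if possible, vector and insertion site.
2. Record these together with your overexpressors and all outcrossed parents. Allow about 32 flies per genotype, five light-dark days and four or more days of darkness.
3. Convert each fly's mean day and night counts to (D − N)/(D + N), keeping the lighting conditions apart.
4. Most importantly, test your protein directly against each unrelated protein, using ANOVA and Tukey's test.

Interpretation: A specific role requires consistent differences from the unrelated proteins and the parental controls that variation among UAS-only lines cannot explain. If the unrelated proteins give the same shift, report no evidence of a specific effect.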